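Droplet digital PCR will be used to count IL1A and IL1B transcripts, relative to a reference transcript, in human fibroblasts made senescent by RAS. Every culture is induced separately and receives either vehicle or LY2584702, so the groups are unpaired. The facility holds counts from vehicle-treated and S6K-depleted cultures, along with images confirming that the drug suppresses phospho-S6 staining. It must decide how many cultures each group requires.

Culture variation tends to multiply transcript abundance, so let y be log2 of the target-to-reference ratio, with within-group standard deviation σ. Removing a fraction r of the transcripts lowers y by δ = −log2(1 − r).

With n cultures per group, the difference between means has variance 2σ²/n. Achieving 80% power at two-sided α = 0.025 per gene requires δ to span 2.24 + 0.84 standard errors. Solving, with a small-sample allowance, gives n ≈ 19(σ/δ)² + 2.

The vehicle counts supply σ. Taking r from depleted cultures would assume that blocking S6 phosphorylation reproduces losing the kinase. It does not: depleting either S6K lowers cytokines while scarcely altering phospho-S6, and LY2584702 suppresses phospho-S6 while only slightly lowering these transcripts. Counting droplets leaves that biology unchanged.

Therefore choose a small r, such as 0.2, and allow for no detectable response. At σ = 0.5, n is about 48, compared with seven for r = 0.5. The value 0.2 is a judgment resting on one compound in one model, so check it with drug-treated pilot cultures.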